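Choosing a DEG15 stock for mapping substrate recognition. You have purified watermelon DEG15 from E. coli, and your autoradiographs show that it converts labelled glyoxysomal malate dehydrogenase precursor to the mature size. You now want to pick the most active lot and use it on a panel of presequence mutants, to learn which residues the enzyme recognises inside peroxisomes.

Qualify each lot before ranking it. Incubate it with thiolase and glyoxysomal citrate synthase precursors, and require discrete mature-sized products from both, absent with buffer or inactive enzyme. The malate dehydrogenase junction is so vulnerable in vitro that unrelated proteases, and DEG15 in its general protease form, also cut it correctly. Your mutant panel could therefore map the wrong activity. Soluble bacterial lots may all fail, even with calcium and calmodulin, although evidence is limited to one expression system. If none passes, postpone the mapping or move it into plants.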